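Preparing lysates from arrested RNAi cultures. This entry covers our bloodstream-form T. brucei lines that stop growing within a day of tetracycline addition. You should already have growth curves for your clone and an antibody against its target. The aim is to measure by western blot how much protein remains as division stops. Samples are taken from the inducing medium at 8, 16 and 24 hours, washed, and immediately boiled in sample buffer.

1. Confirm that sampling ends in lysis. Inducer carryover matters when washed cells are cultured to test recovery, which calls for the lowest fully arresting doxycycline dose, sought around 300 pg/ml. Here the wash only removes serum proteins, and no washed cells grow on.
2. Induce with the standard 1 µg/ml tetracycline. No titration is needed, because knockdown should continue until harvest.
3. Collect induced and uninduced samples together, and load equal cell numbers with a loading control, so that band intensity reflects depletion.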